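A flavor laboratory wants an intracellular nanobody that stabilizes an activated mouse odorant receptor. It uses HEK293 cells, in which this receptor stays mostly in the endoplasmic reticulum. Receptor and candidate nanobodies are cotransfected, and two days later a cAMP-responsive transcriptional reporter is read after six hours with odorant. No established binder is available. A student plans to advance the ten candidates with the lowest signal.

**1. What could that plan miss?**

It could miss binders that help the receptor leave the endoplasmic reticulum. Below saturation, relative output is approximately relative surface receptor times the fraction of signaling retained per receptor. Hypothetically, eight times as much receptor working at half efficiency gives four times the signal, despite competition with G protein. With little delivery gain, the same competition would lower it.

**2. How should candidates be chosen?**

Measure each against an irrelevant nanobody at zero and maximal odorant, subtracting background before taking ratios. With no benchmark to show the direction, keep enhancers and inhibitors as separate groups. Require enhancers to reproduce about a twofold gain on retransfection, adjusted for control noise, with an unchanged baseline.

**3. What would justify trusting a bright candidate?**

Surface staining should rise along with signaling, an unrelated receptor should be unaffected, and an agonist-affinity shift should confirm conformational preference. These checks matter because the chaperoning explanation rests on narrow, correlative evidence from yeast and may not carry over to these cells.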